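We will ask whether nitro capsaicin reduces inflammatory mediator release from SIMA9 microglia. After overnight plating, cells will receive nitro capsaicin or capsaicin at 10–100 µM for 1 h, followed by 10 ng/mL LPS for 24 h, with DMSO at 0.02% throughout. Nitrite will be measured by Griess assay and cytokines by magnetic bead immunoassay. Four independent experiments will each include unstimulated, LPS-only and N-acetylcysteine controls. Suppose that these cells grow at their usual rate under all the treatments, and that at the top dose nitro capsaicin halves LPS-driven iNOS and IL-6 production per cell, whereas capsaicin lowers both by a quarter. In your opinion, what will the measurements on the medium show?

The comparison depends on whether treated medium reports its contents as faithfully as LPS-only medium does. DMSO is matched and growth is unchanged, so neither solvent nor cell number separates them. The main unmatched ingredient is the compound itself, which is also absent from your standards.

I would consider first whether nitro capsaicin adds Griess signal. LPS-driven nitrite is likely to be roughly 10–30 µM, so releasing nitrite from a few percent of a 100 µM dose could erase its advantage over capsaicin. However, an aromatic nitro group is generally stable in medium and under Griess conditions, unlike a nitrate ester or nitrosothiol, and cellular reduction mainly leads towards the amine. Any yellow colour should absorb very little at 540 nm, especially after acidification. Conversely, capsaicin's phenol could consume some nitrite in acid, but sulfanilamide is in large excess and should outcompete it. Neither effect is likely to change the ranking, and cell-free medium containing each compound, with and without a nitrite spike, would confirm that cheaply.

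The other issue is background, which does not cancel in a ratio. Medium and unstimulated cells contribute some nitrite, so raw percentage reductions will look somewhat smaller than reductions in the LPS-driven portion. Standards made in medium and subtraction of the unstimulated value handle this. The washed bead assay has little reason to respond to either compound, provided IL-6 is diluted into range.

I expect the medium to reflect what the cells are doing. At 100 µM, LPS-driven IL-6 should be about 50% of the LPS-only value with nitro capsaicin and about 75% with capsaicin. Nitrite should fall by roughly the same proportions, although it tracks iNOS less exactly because it also depends on substrate and cofactor supply. Nitro capsaicin should therefore read as the stronger inhibitor at that dose, while your suppositions leave the other cytokines open.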